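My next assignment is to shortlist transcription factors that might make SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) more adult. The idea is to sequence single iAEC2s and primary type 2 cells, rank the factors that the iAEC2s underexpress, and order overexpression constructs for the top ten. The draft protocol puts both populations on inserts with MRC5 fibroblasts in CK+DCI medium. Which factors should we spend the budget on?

My ranking can only be as good as the cells behind it. In this medium, a week with five MRC5 cells per iAEC2 lowers NKX2-1 and SFTPC in this line and brings out a KRT17-high subset. Primary cells mostly stay SFTPC-positive. So NKX2-1 could climb my list because our feeders pushed it down, and we would buy constructs to repair a deficit we had made.

I need the iAEC2s feeder-free. They will still be less mature than primary cells, and that is the gap we want to close.

I'll start the primary inserts 21 days before capture, each with 5,000 sorted cells and 50,000 MRC5 cells, and leave them unpassaged. Fourteen days later I'll plate iAEC2s alone in CK+DCI, in Matrigel droplets at 400 cells/µL. I'll collect live cells, using EPCAM for cocultures and no SFTPC reporter gate.

Culture dulls maturation transcripts in primary cells, so I also need uncultured cells from those donors. Since feeders and timing differ between groups, I'll give priority to factors that are low in feeder-free iAEC2s against both references.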